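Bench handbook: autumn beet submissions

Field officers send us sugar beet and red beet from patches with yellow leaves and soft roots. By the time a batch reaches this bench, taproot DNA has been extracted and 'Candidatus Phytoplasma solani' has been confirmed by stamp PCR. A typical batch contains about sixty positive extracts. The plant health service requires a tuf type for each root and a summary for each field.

Stopping after one nested PCR and HpaII can leave roughly half the roots unassigned and greatly overstate tuf-b.

1. Run Tuf1f/Tuf1r, then fTufAy/rTufAy. Start with 20 ng DNA and 0.4 µM of each primer in 25 µL, carrying over 1 µL of a 1:30 dilution.
2. Inspect on 1% agarose for about 940 bp. Flag weak and empty lanes, since these roots are still infected.
3. **Rerun flagged extracts with fusAF1/tufBR1, then semi-nested fusAF2/tufBR1, before any re-extraction.** Expect this to rescue most. Its performance as a sole assay is unproven, so check a subset before dropping step 1.
4. Set up separate HpaII (37°C) and TaiI (65°C) reactions for all products. HpaII identifies tuf-a, while TaiI separates tuf-d from tuf-b.
5. Resolve on 8% polyacrylamide beside all three reference types. Match their primers to the sample's, because product lengths vary between systems.
6. Confirm each multilocus genotype by sequencing, which also resolves tuf-b1 and tuf-b2.
7. Record totals per system and list double failures as partial genotypes, since deleting them can hide diversity.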